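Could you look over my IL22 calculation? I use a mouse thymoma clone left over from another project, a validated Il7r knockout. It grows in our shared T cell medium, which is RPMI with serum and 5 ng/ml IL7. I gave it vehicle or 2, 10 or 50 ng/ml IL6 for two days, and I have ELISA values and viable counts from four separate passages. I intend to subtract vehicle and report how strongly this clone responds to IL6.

Your clone lacks the IL7 receptor alpha chain, so it cannot respond to the IL7 in your medium, and your subtraction is appropriate.

In cells with an intact receptor, maintenance IL7 can boost IL6-driven IL22 while barely moving the baseline. Subtracting vehicle would leave that boost in the answer, and you would need washed cells tested with and without IL7. The knockout removes that route, so keep your medium and use the data you have.

Start by reading concentrations from the standard curve and averaging technical replicates within each passage. Subtract that passage's vehicle mean from its mean at each IL6 dose. Then repeat the calculation with each well's IL22 divided by its viable count, which tells you whether output per cell has changed. Finally, plot the four passage values at each dose with their mean and confidence interval.

If the rise is reproducible on both scales, report it as this clone's IL22 response to IL6, giving the genotype and medium in your methods.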